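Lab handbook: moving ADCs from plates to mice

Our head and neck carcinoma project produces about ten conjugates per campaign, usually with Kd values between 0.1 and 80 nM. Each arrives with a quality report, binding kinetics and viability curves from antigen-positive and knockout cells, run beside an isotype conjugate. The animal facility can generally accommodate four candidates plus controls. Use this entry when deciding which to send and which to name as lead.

1. Qualify candidates on internalization, specific cell binding after conjugation, and conjugate quality. Titrate well above each Kd, since a single low concentration can miss a useful moderate binder.

2. Never reject a moderate binder for merely matching isotype in viability. This is the most important rule, because that candidate may be the best in animals. Pinocytosis and free payload can kill cultured cells before it engages much antigen. Estimate occupancy as C/(C + Kd), using the isotype IC50 for C. With C at 0.5 nM, a 50 nM binder occupies about 1%, avidity aside. Use the plates to characterize payload sensitivity and background killing.

3. Fill the four places with different affinities and epitopes. Taking the four most potent favors tight binders, which tend to stick near vessels and be cleared faster through their target.

4. Match drug loading, dose equimolar amounts and include the isotype ADC. This keeps payload amounts comparable and establishes whether tumor responses depend on the target.

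5. Lower the dose about threefold at a time until the groups separate. High doses can suppress tumors almost completely with good and mediocre candidates alike.

6. Keep measuring tumors for six to seven weeks, within humane endpoints. Groups that respond equally at first may differ greatly in regrowth.

7. Stain tumors from additional mice for human IgG at 24–72 hours, and measure antibody in blood for a minimum of three weeks. These readings test whether penetration and persistence explain the ranking. One week of sampling can miss later differences in clearance.

8. Name the lead on sustained low-dose control together with tolerability. The most effective conjugate may still prove too toxic and require another payload.

The supporting evidence is slim and does not cleanly separate affinity from epitope or format. Treat moderate affinity as something to test in each campaign, particularly with sparse antigens or payloads that lack bystander activity, where the benefit may disappear.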